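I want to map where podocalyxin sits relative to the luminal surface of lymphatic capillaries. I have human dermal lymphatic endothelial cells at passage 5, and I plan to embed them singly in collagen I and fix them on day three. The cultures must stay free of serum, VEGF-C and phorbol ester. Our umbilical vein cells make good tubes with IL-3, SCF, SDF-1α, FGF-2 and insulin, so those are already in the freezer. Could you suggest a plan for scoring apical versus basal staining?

Most people would borrow the vein cell medium, but it gives lymphatic cells mostly cords that seem to disintegrate, leaving little luminal surface to score. Keep those five factors and, from the first feed, add 10 µM each of forskolin, SB239063 and tubacin, plus 100 µM IBMX. Renew everything at 48 hours. Branched, hollow networks should develop within 48–72 hours without VEGF-C or phorbol ester. The evidence is mainly one laboratory's images, so include factors-only gels and verify lumens in CD31-stained confocal cross-sections. Then score apical and basal signal only around open lumens.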